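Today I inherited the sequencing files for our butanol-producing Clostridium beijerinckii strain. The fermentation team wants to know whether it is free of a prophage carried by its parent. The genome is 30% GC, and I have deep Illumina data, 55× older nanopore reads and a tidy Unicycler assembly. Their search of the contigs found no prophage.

I can't sign off on that search alone. Unicycler starts from short reads, so AT-rich stretches they cover poorly could vanish despite good nanopore coverage. I'll assemble the nanopore reads independently, polish with Illumina, and align both assemblies as DNA. I'll also map raw long reads to the parent. I'll only say "absent" if the new assembly lacks the prophage and no reads specifically cover it, ideally with some spanning its empty site. Other labs' experience is mixed, and hybrids at 30% GC can be nearly complete, so I need to test ours.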